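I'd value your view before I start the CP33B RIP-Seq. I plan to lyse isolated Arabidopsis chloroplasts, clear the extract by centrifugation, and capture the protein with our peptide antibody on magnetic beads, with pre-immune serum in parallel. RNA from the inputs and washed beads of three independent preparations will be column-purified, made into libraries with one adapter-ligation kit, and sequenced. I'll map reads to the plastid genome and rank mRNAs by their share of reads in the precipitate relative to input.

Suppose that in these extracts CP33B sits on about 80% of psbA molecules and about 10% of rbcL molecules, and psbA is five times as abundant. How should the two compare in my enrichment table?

Let's put 500 psbA molecules and 100 rbcL molecules in the cleared extract. Anything lost with the membranes is already absent from both input and precipitate. CP33B occupies 400 psbA and 10 rbcL molecules, so we go from 5:1 in the input to 40:1 on the beads. Capturing only part of the protein reduces both numbers together.

At the washes, some unbound RNA stays behind, which matters more for rbcL. If we assume efficient capture and roughly 1% carryover, we get about 401 and 11 molecules, a small change. Background would have to rival the specific rbcL signal to halve the contrast, and the RNA yield from our pre-immune beads would reveal that.

Next we purify, ligate, reverse-transcribe and amplify, and each step can favour certain sequences. Suppose psbA becomes reads twice as efficiently as rbcL. We then see 10:1 in the input and 80:1 in the precipitate, and the factor cancels, as does transcript length. To mislead us, the bias would have to differ severalfold between the two fractions for the same transcript, which is unlikely with one kit and reads summed across whole mRNAs.

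Finally, we divide by library totals. This rescales every enrichment by the same factor, so the individual values depend on what else was sequenced, including rRNA, but their ratio survives.

We should therefore see psbA ranked above rbcL with about eight times its enrichment, reflecting 80% versus 10% occupancy. The fivefold abundance difference divides out.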